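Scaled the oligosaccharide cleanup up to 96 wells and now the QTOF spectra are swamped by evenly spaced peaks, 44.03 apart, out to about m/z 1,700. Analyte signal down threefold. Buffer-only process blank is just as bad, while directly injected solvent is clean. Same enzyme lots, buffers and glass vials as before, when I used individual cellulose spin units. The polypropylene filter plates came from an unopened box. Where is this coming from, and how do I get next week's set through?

That spacing is polyethylene glycol or a PEG-based surfactant, most likely from the filter plate. Polypropylene and polyethersulfone filter plates can both shed these heavily, probably from wetting agents, and an unopened box still contains whatever was applied in manufacture. Polypropylene may describe only the housing, so check the membrane too. Next in line are the other things that came with scaling up: the collection plate, adhesive seals, reservoirs and tips.

To locate it, pass buffer through a few wells straight into glass. Separately, expose buffer to each other new item for the usual contact time, and include an old spin unit as a control. Inject the filter plate sample last to avoid carryover.

If it is the plate, switch to a low-extractables regenerated cellulose plate with your original cutoff, and rinse it first. If you can't get one in time, try three full-well washes of 50% methanol on the current plate, if the membrane tolerates it, then two of water and one of buffer. Use either plate only if the blank is clean and a processed standard regains its old response. If another item is responsible, use glass reservoirs or inserts, your previous tips, or an adhesive-free mat.

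For next week, order regenerated cellulose plates and enough of the original spin units now, and run batches of 24 unless a plate passes. Flush the LC and clean the source first if any PEG lingers. Reprepare affected samples where possible, because background subtraction won't undo ion suppression. Irreplaceable acidic oligosaccharides can often be rescued by anion exchange, which lets neutral PEG wash through.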